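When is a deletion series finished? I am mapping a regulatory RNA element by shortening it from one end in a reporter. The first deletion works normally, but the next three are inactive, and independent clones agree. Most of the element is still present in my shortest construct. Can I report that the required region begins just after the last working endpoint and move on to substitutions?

Your series ends with most of the element still in place, so all three failures could involve a single folded domain. A dispensable domain that is only partly removed may interfere with the real core. Neighboring cuts can share that problem, and independent clones will faithfully reproduce it. Stopping now could send your substitutions into sequence the element does not need.

Predict or probe the fold, then delete that entire domain, placing several endpoints 5–10 nt apart just beyond its inner edge. Simply cutting between stems is not enough. If you have no trustworthy structure, continue across the element at 20–25 nt intervals.

Subtract the no-element signal from each reading and divide by the full-length signal corrected the same way. Judge activity against the variation in your controls. Report the shortest construct that reliably works, regardless of inactive longer ones. You are finished when further cuts, including loss of the next complete domain, all fail.

Recovery is sparsely documented and its mechanism is unsettled. If these extra constructs show none, report the boundary you have now.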